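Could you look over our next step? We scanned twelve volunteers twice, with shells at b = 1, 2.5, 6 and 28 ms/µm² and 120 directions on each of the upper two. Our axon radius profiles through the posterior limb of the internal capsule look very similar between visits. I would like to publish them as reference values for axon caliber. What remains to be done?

Repeatable radii can still be biased, so compare two estimates that must agree for purely axonal signal. From both upper shells, extract the normalized spherical mean (SM) and spherical variance (SV, the second-order harmonic norm), averaging coherent segments to SNR around 100.

Using y = √b·SM, then y = b^(3/2)·SV/(2bD∥ − 3), calculate r⁴ = ln(y₁/y₂)/(κ₂ − κ₁). Here κ = 7γ²G²δ/(48D₀), with gyromagnetic ratio γ, gradient amplitude G, duration δ and D₀ ≈ 2.5 µm²/ms.

If an offset survives axial diffusivities D∥ of 2.0–2.6 µm²/ms, publish both as effective MR radii. SV cancels somas, but glial processes can inflate both estimates, usually SM more.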